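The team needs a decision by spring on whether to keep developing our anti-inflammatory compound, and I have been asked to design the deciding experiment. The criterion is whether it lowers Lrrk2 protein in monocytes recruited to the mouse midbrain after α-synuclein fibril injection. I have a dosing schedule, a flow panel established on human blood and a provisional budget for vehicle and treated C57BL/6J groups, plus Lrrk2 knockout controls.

Dosing wild types and subtracting knockout background is standard, but the vehicle group may have no measurable signal to lower. Cultured mouse macrophages carry about a fifth of what human ones do. With both arms at background, I could discard a working compound, and switching antibodies would probably not rescue the experiment.

I will rebudget both arms for BAC transgenics (JAX 012466), in which unmutated mouse Lrrk2, driven by its own promoter, reaches roughly human levels in macrophages. This approach has had little validation, so before dosing I will confirm that c41-2 separates transgenic from knockout splenic myeloid cells, with a few nontransgenic littermates alongside.

At 72 hours after injection, I will gate CD11b-positive, CD45-high, Ly6G-negative midbrain cells, keeping both Ly6C subsets. Each animal's value for a subset will be its median minus that of the same subset in knockouts processed in parallel. Only if vehicle animals sit clearly above background will I interpret the treatment difference.

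My recommendation must say that it rests on overexpression, which could alter the response. Confirming an effect at native levels would take immunoblots of sorted cells.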